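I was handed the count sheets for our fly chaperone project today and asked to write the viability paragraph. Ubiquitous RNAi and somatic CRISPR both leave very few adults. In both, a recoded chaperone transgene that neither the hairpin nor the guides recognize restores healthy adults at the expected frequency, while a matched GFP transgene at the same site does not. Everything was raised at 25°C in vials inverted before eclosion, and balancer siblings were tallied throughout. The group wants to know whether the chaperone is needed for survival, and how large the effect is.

A hurried paragraph would get the size of the effect wrong by quoting raw adult totals. Vials differ in how many eggs they received, and balancer siblings have their own survival costs, so I need ratios and the control crosses.

Before calculating, I should ask whether the gene can take the blame. When sick flies from RNAi and somatic CRISPR are all the evidence there is, each reagent might be harming them in its own unrelated way. In that position I would want germline nulls first, and if those were healthy I would put the reagents into them to separate artifacts from compensation.

But these sheets include a rescue of both treatments. The reagents are still present in the rescued flies and can still hit any unintended targets, yet supplying the chaperone makes the animals healthy. The matched GFP transgene fails to help, so merely adding another construct or diluting GAL4 doesn't explain it. That is a convincing rescue, and I can do the ordinary analysis.

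First, I'll write out each cross and its expected Mendelian classes. Then I'll tally experimental adults and siblings by vial, including immobile adults but listing them separately. The inverted vials mean that those flies should have been recoverable.

Next, I'll compare the rescue and GFP crosses for each reagent. With a experimental adults and b siblings in the rescue cross, and c and d in the GFP cross, the odds ratio is ad/bc. Its 95% interval is exp[ln(OR) ± 1.96√(1/a + 1/b + 1/c + 1/d)]. If a cell is zero, I'll use an exact interval. I'll also plot the vials individually to make sure that one odd vial isn't driving the estimate.

Then I'll write that the chaperone is required for normal survival to adulthood at 25°C, citing the rescue and giving both estimates. I have no reason to hold the paragraph for new mutants.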